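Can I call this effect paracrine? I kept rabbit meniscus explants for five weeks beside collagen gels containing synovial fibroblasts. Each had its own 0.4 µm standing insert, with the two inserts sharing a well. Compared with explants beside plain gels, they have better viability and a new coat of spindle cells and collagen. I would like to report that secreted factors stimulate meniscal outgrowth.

Best answer: First establish whose cells those are. Despite the membranes, fibroblasts can reach a neighboring insert within about three weeks and coat its contents, mimicking outgrowth. Repeat with stably labeled fibroblasts, inspect weekly, and image the explants before rinsing. Test the coat for the label, using source gels and unexposed explants as controls. Evidence for such crossover is thin and results differ between labs, so check your own wells. Until then, report that co-culture improved viability, that contact was not excluded, and that the coat's origin is unknown.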